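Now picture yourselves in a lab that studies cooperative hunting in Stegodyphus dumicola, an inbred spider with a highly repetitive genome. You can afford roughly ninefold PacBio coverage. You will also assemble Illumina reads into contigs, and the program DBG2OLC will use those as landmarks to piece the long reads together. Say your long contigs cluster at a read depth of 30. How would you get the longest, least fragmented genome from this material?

You would throw most of the contigs away. Keeping them all feels safe, but in this spider, with long reads this sparse, filtering on both length and depth gives you more assembled genome in longer pieces. That holds even though you lose around two fifths of the contig bases. Whether the sequence also becomes more accurate remains an open question.

So require more than 300 base pairs, and start your depth window at 0.5 to 1.5 times your own cluster, which here means 15 to 45. Hand DBG2OLC the contigs that pass both tests.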